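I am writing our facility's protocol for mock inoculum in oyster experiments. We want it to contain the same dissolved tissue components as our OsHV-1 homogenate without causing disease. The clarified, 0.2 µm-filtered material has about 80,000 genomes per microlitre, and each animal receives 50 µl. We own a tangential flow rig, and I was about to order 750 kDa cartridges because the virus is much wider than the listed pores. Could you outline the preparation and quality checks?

The usual choice compares virion width with listed pore size, but that treats a nominal rating as an absolute barrier. Pores vary, and 750 kDa fibres can pass around 5% of OsHV-1, including infectious particles. Your feed delivers four million genomes per animal, so the mock could deliver about 200,000. In susceptible oysters, that may be just as lethal.

Plan around 500 kDa, and accept a cartridge only after testing whether its permeate causes disease.

1. Calibrate with about 10 ml of homogenate, running it successively through 750, 500 and 300 kDa. Reduce the volume tenfold each time, sample the permeate and use the rest as the next feed.
2. Make each fraction up to the original volume with virus-free seawater, so that equal injections can be compared.
3. Measure genomes by qPCR. Record log10(feed concentration/permeate concentration), but judge clearance by copies per microlitre multiplied by your 50 µl injection.
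4. Collect particles on 0.02 µm filters, stain with SYBR Gold and count by epifluorescence. If counts roughly match genome numbers, free DNA is an unlikely explanation. Phages fluoresce too, so this is only supporting evidence.
5. Inject separate groups of susceptible oysters with each fraction, the feed or seawater, and compare survival. This is the deciding check. The feed should cause disease, while an acceptable mock should behave like seawater. Until then, handle any qPCR-positive permeate as infectious.
6. Refilter or move down a cutoff if infectivity remains. Avoid going tighter than necessary, because you will probably lose more of the proteins your mock should contain.

The basis for 500 kDa is narrow and may not extend to other manufacturers or to homogenate applied directly. Repeat the checks on permeate made exactly as your final protocol specifies. Describe it as causing no detectable mortality under those conditions, since surviving animals may still have received some virus.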